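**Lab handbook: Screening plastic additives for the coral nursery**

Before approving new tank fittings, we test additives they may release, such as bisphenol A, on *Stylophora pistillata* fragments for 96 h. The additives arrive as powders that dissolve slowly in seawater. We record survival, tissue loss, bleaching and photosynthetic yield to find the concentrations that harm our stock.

1. Avoid dimethylformamide (DMF) as a carrier. Below the customary 100 µL/L, it can make *Montipora digitata* expel digestive filaments while all four routine readings stay normal.
2. Stir surplus powder in seawater, in glass, for at least 48 h at test temperature, because saturation is slow.
3. Allow an hour's settling, then pipette out the middle 80% to exclude particles.
4. Dilute with seawater and analyse, since concentrations may fall short.
5. If DMF is essential, aim for 6 µL/L or less and compare filament ejection in solvent and seawater controls, because evidence from one *Montipora* clone cannot establish what *Stylophora* tolerates.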